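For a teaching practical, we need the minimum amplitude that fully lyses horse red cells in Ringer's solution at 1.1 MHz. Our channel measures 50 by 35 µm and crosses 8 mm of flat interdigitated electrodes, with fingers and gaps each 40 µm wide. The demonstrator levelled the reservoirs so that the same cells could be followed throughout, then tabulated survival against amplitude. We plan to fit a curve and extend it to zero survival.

Consider how often a cell meets an electrode edge, where the field is strongest. Each 80 µm repeat contains two edges, so a cell moving at speed u crosses u/(40 µm) edges per second. At 1 mm/s, that is 25 per second for 8 seconds. With level reservoirs, the crossings cease, and negative dielectrophoresis parks cells in the weak field midway across each finger. Extrapolating their survival may give an excessive amplitude or none at all.

Moving cells cross all 200 edges, but the time spent at each scales as 1/u. The minimum amplitude is thus a function of speed and must be found in flowing samples.

Set Q = u × width × height, which is 6.3 µL/hr for 1 mm/s. Once intact cells exit steadily, switch on at maximum amplitude and compare both ends after several transits. Look for a populated inlet, an empty outlet and no accumulation, confirmed by effluent counts. Switch off to see cells return, cool the chip, and retry 1 V lower until clearing fails. Repeat at higher speeds, excluding runs that approach 50 °C.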